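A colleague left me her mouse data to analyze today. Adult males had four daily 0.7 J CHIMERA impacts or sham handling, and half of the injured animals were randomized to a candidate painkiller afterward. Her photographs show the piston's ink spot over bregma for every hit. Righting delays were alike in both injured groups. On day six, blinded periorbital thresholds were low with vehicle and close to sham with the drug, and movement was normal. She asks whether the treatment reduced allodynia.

Could the treated mice simply never have become sensitive? That would worry me if their hits had landed several millimeters forward, where impacts can slow righting as usual yet barely alter facial thresholds. But the photographs put every hit over bregma in both groups, and the vehicle animals show that the injury worked. I can make the ordinary comparison. I will subtract the vehicle mean from the drug mean, counting each mouse once, and give a 95% confidence interval. If it lies above zero, I will tell her that the treatment reduced periorbital allodynia on day six.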